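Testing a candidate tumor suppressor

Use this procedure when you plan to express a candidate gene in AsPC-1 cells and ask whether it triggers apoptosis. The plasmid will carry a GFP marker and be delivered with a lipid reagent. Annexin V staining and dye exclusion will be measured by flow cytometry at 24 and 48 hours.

Most people would start with ordinary lipofection alongside an empty vector, and here that is correct. When lipofection kills a cancer line and the goal is simply living, expressing cells, we add the caspase inhibitor Q-VD-OPh. This assay measures apoptosis itself, so the inhibitor would block the response and could make an active gene look inert.

1. Transfect candidate and GFP-only plasmids with equal amounts of DNA and lipid. Delivery can itself cause substantial apoptosis, so both groups need the same exposure.

2. Include untransfected cells to reveal that background, and a known apoptosis inducer to confirm that the staining works.

3. Pool floating and attached cells at each harvest, because discarding the medium discards many dying cells.

4. Apply the same gates to both plasmids so that the fractions are comparable. Reduce DNA or lipid equally if background death obscures the comparison.

5. Keep the inhibitor out of this comparison, and attribute to the gene only the apoptosis that reproducibly exceeds the vector control.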